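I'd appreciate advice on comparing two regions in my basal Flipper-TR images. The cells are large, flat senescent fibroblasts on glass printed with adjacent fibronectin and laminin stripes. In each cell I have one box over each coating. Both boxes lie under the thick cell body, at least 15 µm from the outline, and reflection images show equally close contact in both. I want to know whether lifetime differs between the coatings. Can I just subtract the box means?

Yes, subtract them. A difference between two regions becomes misleading when one includes the outer 1–2 µm of a cell on glass. That band reads high whether or not the edge protrudes, probably because the optical section catches unadhered membrane along with the adhered surface. Your boxes are at least 15 µm inside the outline, in equally attached membrane under a thick part of the cell, so that mixing does not enter your comparison.

For each cell, calculate Δτ = mean lifetime over fibronectin − mean lifetime over laminin. Use the same focal plane, box size and decay-fitting settings for both, and make sure each box has enough photons for a stable estimate. Avoid any bright internal vesicles.

Report the average Δτ with a confidence interval, treating each cell as one paired observation and showing the independent preparations separately. Pairing removes differences in baseline lifetime between cells. A positive value means a longer lifetime over fibronectin, which in cells generally indicates higher tension.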